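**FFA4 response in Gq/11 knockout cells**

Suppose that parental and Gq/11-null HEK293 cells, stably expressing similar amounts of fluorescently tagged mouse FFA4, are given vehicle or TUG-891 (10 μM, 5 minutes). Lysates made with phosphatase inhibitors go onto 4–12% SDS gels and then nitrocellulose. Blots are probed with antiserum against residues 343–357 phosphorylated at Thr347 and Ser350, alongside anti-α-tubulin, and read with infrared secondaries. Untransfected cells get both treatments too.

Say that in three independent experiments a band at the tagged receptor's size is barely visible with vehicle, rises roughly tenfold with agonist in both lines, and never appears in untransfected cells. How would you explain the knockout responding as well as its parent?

The signal begins as phosphate transferred from ATP to the receptor's tail. TUG-891 stabilises active FFA4, which can engage both G proteins and G protein-coupled receptor kinases (GRKs). Deleting Gq/11 removes the route through phospholipase C to protein kinase C, but leaves the active receptor available to GRKs. GRK5 and GRK6 reach the membrane without G protein activation, and GRK2 and GRK3 may obtain Gβγ from the remaining heterotrimers.

Once phosphorylated, the receptor can bind arrestin, internalise or be dephosphorylated. Internalised receptor still enters a whole-cell lysate, five minutes allows little degradation, and the inhibitors protect the phosphates after lysis. Some receptor may remain insoluble, aggregate or transfer poorly, but these losses should be similar for the same protein in both lines. They would have to differ severalfold to disguise a major defect.

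At detection, the antiserum might recognise unphosphorylated receptor or an unrelated phosphoprotein. However, vehicle lanes contain essentially the same amount of receptor and give almost no signal, so phosphate-independent binding can contribute little. An unrelated protein would have to match the tagged receptor's size and respond through FFA4 even without Gq/11, since treated untransfected cells show nothing. That is an unlikely coincidence.

The final ratio depends on a faint vehicle band, so tenfold is approximate. A high agonist concentration at one time point could also conceal a modest difference in rate or potency. Neither limitation could create the strong response seen in the knockout.

The best explanation is that agonist-induced phosphorylation of the Thr347/Ser350 epitope does not require Gq/11 under these conditions. GRKs most likely recognise the activated receptor directly and phosphorylate it in both lines, with no need for Gq/11-driven protein kinase C activity. Identifying the particular kinase would take GRK inhibition or deletion.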